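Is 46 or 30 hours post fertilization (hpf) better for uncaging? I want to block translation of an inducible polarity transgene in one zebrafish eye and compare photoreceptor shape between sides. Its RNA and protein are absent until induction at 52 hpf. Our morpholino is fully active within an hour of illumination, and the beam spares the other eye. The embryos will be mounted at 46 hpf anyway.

Stray light would be most people's worry, but your beam leaves the control eye alone. More interesting is the short gap between blocking synthesis and needing the protein gone. That fails when cells have a reserve to live on, which is probably why native photoreceptor polarity proteins require uncaging at around 30 hpf for an event at 52.

Your transgene has no reserve. The morpholino will be active by 47 hpf, five hours before the first transcript appears, and nothing has to decay. An earlier session would only add handling. Uncage at 46 hpf while the embryos are mounted, induce at 52, and compare the eyes.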